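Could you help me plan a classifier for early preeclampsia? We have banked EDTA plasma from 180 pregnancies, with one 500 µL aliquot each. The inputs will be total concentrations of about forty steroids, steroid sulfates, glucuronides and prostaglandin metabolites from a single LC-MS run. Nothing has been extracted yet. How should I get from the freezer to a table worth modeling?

Secure recovery first, because precipitated proteins can take bound analytes with them, and your classifier could learn differences in binding. After adding internal standards, shake each aliquot with 0.4 mg/mL proteinase K and 5 mM CaCl2 for 15 minutes at 37 °C. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, centrifuge, and load the supernatant onto HLB after diluting to 25% methanol. Skip phosphoric acid, which can reduce recovery. Evidence is limited, so first compare endogenous yields with and without digestion in spare pregnancy plasma.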